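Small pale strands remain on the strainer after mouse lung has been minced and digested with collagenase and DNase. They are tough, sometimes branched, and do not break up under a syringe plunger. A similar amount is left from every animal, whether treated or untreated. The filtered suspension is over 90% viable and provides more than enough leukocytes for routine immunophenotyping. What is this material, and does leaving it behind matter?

This is almost certainly the airway and vascular tree, plus some pleura and connective tissue. These structures are rich in elastin and dense collagen (with cartilage in the largest airways), so they routinely survive collagenase.

Leaving them behind is fine. Your yield and viability are good, and similar residue across groups makes a digestion bias unlikely.

- Keep your current protocol, since longer digestion can cost you viability and surface markers.
- Rinse the strainer with 5 to 10 mL of cold buffer to recover trapped cells.
- Trim off the trachea and main bronchi before mincing to reduce clogging.

Soft, pink, spongy pieces would indicate undigested parenchyma and call for finer mincing. The pale strands only matter if you later want airway epithelial or stromal cells, which benefit from dispase or elastase.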